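A cell biologist would assume that one protein on each of two touching cells is enough to test whether they bind. I read that some membrane proteins catch their neighbour's partner only if their own cell also makes it. Otherwise every replicate is falsely negative.

Likewise, a mutant gene activator can look nearly dead on a lone DNA repeat but vigorous on the promoter containing that repeat, possibly because nearby factors assist it. In both cases, the reduced test leaves out the help.

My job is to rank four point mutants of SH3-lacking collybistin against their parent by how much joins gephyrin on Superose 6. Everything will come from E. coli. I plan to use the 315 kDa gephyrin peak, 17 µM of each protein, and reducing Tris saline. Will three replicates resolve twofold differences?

I too would be measuring partners deprived of their setting, which understates binding. That peak is trimer, my version of the lone repeat, and probably lacks the necessary E-domain dimers. Unlike the promoter case, even my parent protein will score nothing, so replicates would only make five constructs look equally inactive.

SH3 deletion alone won't give a complex that outlasts the run. The assembly above an apparent 5 MDa needs higher oligomers or brain lipids, and is most abundant with both. I'll save the 1.2 MDa pool, and first run the parent with it, with and without 17 µM brain lipid in dodecyl maltoside, alongside single-protein controls. Then I'll choose the replicate number from the scatter in collybistin's void share, keeping pool and lipid identical across mutants.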